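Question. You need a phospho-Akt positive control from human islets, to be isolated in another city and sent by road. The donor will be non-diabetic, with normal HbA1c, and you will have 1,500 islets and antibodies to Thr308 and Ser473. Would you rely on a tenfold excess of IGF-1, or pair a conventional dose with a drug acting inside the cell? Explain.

Model answer. Undiagnosed diabetes is the natural worry, but the normal HbA1c argues against it.

The tissue, however, will be extracted and transported alive before testing, and cells' responses to such treatment can masquerade as inherent defects. Yeast lacking the sugar trehalose give misleadingly low colony counts because the saline used for counting kills some, probably by osmotic shock. Here the handling may depress Akt activation, so that a working assay appears broken.

Specifically, shipped islets can resist insulin and IGF-1 regardless of donor health, partly because mTOR/S6K1, possibly activated by stress, keeps inhibiting IRS proteins. This lies downstream of the receptor, so excess ligand cannot be relied on. I would choose the pairing: 100 ng/mL IGF-1 with MSDC-0160, which reduces mTOR activity, for 90 minutes at 37°C, piloting 10, 20 and 50 µM. As results differ between laboratories, I would check it against vehicle and each agent alone, accepting it if both sites rise relative to total Akt.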